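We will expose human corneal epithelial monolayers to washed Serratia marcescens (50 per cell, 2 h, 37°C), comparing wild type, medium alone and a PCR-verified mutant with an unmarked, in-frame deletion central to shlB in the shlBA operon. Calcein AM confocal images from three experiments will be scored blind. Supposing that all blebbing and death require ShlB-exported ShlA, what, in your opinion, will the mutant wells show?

ShlB is the outer-membrane partner that both exports and activates ShlA, so your mutant should retain any ShlA it makes in the periplasm, essentially inactive.

I did consider whether the deletion could also lower expression of shlA downstream. An unmarked, in-frame deletion introduces neither a terminator nor a premature stop, so appreciable polarity is unlikely. It also couldn't change this prediction, because normal and greatly reduced amounts of ShlA both give no export without ShlB. Complementation with shlB alone would settle the attribution if you need to.

The other possibility is that lysing bacteria release enough stored toxin to matter. With a doubling time of roughly 40 to 60 minutes, 50 bacteria per cell might become 200 to 400 in two hours, or fewer after a lag. Even if 1% lysed, and unactivated ShlA had a generous 1% of normal activity, that would supply roughly one ten-thousandth of the wild-type activity. Modest differences in growth cannot close that gap, and two hours at this density is unlikely to exhaust the medium.

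I would expect the mutant wells to look like those given medium alone, with intact, confluent monolayers of flat, brightly calcein-positive cells and only background blebbing or death, perhaps a few percent at most. Wild-type wells should show blebbing, with loss of calcein or of whole cells as damage progresses.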